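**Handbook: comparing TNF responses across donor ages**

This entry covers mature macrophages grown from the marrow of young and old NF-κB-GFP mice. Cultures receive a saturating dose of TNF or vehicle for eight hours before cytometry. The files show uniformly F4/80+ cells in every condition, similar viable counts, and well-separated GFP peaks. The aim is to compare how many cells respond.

Start with the usual GFP+ percentage.

1. Gate live F4/80+ singlets. Reporter percentages can mislead in resting, aged stem cells, where faint activity may be missed and activated cells may differentiate away. These macrophages keep their identity and respond brightly, so neither concern applies.
2. Set the GFP threshold using vehicle controls, because they define the unstimulated background.
3. Subtract each donor's vehicle percentage from its TNF percentage to isolate induction.
4. Compare ages using one value per mouse, because wells share a donor. Read a lower value as fewer responders.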